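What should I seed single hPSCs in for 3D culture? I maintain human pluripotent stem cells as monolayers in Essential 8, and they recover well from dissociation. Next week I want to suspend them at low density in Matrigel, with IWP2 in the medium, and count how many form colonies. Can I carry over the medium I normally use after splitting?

**Accepted answer:** Seed in Essential 8 containing 1% (w/v) serum albumin together with 10 µM Y-27632, keeping IWP2 at 2 µM. The ROCK inhibitor that protects your monolayers still lets many sparsely embedded cells die in this albumin-free medium. With albumin included, survival is about what you would get from 10% CloneR, which can replace both. Drop the albumin after 24 hours but keep the inhibitors. The evidence is thin and labs differ, so try each additive separately, both together and CloneR in triplicate, then count on day 5.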